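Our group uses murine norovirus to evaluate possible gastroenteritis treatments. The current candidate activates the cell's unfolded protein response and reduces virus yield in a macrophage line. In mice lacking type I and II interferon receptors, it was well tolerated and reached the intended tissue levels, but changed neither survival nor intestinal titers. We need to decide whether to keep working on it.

Consider how a titer reduction arises. As a simple model, write the drug's log reduction as R = A + B, where A needs no interferon and B requires the receptors these mice lack. Wild-type cells display A + B, whereas the mutants display only A. A flat mouse result thus suggests that A is small but says nothing about B. Acting through protein folding stress does not guarantee that B is zero.

Estimating B requires both genotypes. Prepare bone marrow macrophages from each, and test vehicle against nontoxic drug concentrations under identical conditions. Because baseline replication differs, calculate R = log10(vehicle titer / treated titer) separately for each. Wild-type R minus mutant R estimates B, and the genotype-by-treatment interaction on log titers tests it. Make sure that wild-type controls yield enough virus to reveal a drop.

If only wild-type cells respond, postpone the verdict and test in an interferon-competent system. Strain background could also explain that gap, so confirm it by receptor blockade. If both respond, the animal failure gains weight. If neither does, suspect an effect confined to certain cell types.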